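Two antibodies, against CD31 and CD144, will pull heart-lining cells out of a stem cell culture. Unfortunately, they pull out blood-vessel cells too, and if you sequence the lot, the lining appears more vessel-like than it is. A marker can reliably include the cells you want without excluding the others.

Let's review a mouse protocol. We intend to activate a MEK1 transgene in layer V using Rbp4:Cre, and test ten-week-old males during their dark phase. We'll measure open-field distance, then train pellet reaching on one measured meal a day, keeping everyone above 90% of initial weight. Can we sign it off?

Notice that a lone marker does all our selecting, so every cell type that shares it will contribute to the result. Cre stands in for the antibodies, layer V for the heart lining, and the whole mouse for the mixed tube. The uninvited cells, it turns out, are in the liver, and we could mistake their effects for a cortical deficit. We can't re-sort a mouse, so we have to adapt its care.

Rbp4:Cre recombines in liver, these mutants' livers are enlarged, and even this modest diet can sicken or kill them. Exactly why they die isn't known. Before signing, substitute free feeding, with chow removed for only 2–4 hours ahead of a daily 5-minute session. Do the same for controls, and stop fasting and call the veterinarian at any sign of illness. Write into the analysis plan that reduced distance may reflect systemic disease.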